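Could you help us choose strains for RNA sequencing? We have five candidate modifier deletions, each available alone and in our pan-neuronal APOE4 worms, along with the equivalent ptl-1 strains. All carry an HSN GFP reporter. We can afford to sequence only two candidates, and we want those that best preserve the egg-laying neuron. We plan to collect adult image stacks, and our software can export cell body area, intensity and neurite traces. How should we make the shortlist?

Your shortlist depends on what you call preserved. Don't rank by area or intensity. Deleting ptl-1 alone gives a larger, dimmer-looking soma without increasing internal hatching (bagging), so that ranking could reject a real suppressor. Use the traces, and keep the crooked ones. Proximal kinks resemble pathfinding mistakes, but they increase during adulthood and track bagging.

1. For each candidate, grow control, deletion-only, APOE4 and combined strains. Include the ptl-1 set as a reference, where you should see partial suppression of both kinks and bagging.

2. Split each strain. Put the imaging animals on FUdR from mid-to-late L4, as a precaution against distortion by larvae, and leave the others fertile.

3. On the third day of adulthood, image about 80–100 sterilized worms per genotype, using only those lying squarely on their sides. Hide the genotypes from the scorer.

4. Inspect the stretch from soma to vulva. One ventral segment is normal, as are two meeting at a right angle. An extra turn of roughly 90°, an atypical run at roughly 45° or an anterior hook is abnormal, however intact the axon.

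5. Compare abnormal fractions by chi-squared test, supported by path length. Expect APOE4 alone to approach three times the control fraction.

6. Separately score blebbing, beading and missing processes or cells, which also track bagging. APOE4 and ptl-1 deletion each weaken the reporter signal, so confirm losses independently of GFP, trying differential interference contrast first.

7. Measure bagging in the fertile groups and compare the genotype order with each imaging score, including the deletion-only strains. Path scoring isn't established for your new modifiers, and classical signs need validating in your strains too.

Sequence the two candidates that most clearly reduce bagging and improve a morphological score that passes this check. Where the images and bagging disagree, don't count the images as evidence of rescue.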